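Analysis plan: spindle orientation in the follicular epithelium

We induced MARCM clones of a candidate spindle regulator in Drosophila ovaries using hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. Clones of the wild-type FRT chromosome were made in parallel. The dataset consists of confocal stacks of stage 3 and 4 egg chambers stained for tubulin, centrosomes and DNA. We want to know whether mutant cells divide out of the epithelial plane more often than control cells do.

Genotype will be assigned from GFP. With this driver and repressor, that assignment becomes doubtful from stage 6 onward, when cells that retain Gal80 can turn green and dilute a mutant phenotype. Every chamber here is at stage 3 or 4, so the concern does not apply, and green cells in the experimental ovaries will be counted as homozygous mutant without a second marker.

1. Files will be coded so that the scorer does not know which cross they came from.

2. We will include each green metaphase or anaphase cell in intact epithelium whose two spindle poles lie within the stack.

3. The angle between the spindle axis and the local epithelial plane will be measured in three dimensions, keeping the two mitotic phases separate.

4. Mutant and wild-type clones will be compared, with confidence intervals obtained by resampling females, since cells from one animal are not independent.

We will report the full angle distributions. A mixture of aligned and tilted spindles will be interpreted as variation among mutant cells.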